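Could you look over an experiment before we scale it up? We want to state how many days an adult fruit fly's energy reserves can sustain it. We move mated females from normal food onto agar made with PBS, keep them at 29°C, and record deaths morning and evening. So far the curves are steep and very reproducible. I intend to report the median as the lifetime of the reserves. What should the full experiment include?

Change the medium first, because PBS can shorten survival by days, understating what reserves allow. Use the holidic diet's mineral base. Per litre, supplement 20 g autoclaved agar with 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Allow up to about ten days, dissecting through day seven for late lipid changes. Evidence is limited, so retain a PBS group and measure triglyceride and glycogen near death.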